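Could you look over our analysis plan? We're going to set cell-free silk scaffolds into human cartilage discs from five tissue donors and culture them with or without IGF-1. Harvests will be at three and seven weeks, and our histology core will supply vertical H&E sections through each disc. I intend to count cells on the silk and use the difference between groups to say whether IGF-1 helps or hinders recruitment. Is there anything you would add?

Score the articular surface on every section you count, and read the two results together. In long cultures of bovine cartilage, controls can erode more and also carry more implant cells, which makes the worse tissue look like the better recruiter. Reports from different labs conflict, and the pattern isn't established for human tissue or IGF-1, so find out how your discs behave.

Fix uncultured discs from each donor to record their starting condition. Have the core code the slides, then assign 0 for a smooth surface, 1 for loss of the thin outer layer, 2 for moderate superficial erosion, or 3 for complete surface loss. Count the cells on the silk separately.

Plot count against grade across donors, within each group and harvest. If they climb together and cells trail from the surface, regard erosion as a likely confound. If silk is colonized beside intact surfaces, look at outgrowth from the cut edge and direct effects of IGF-1.

Don't use erosion as a covariate, since that could erase a real drug effect. Tabulate both measures by group and week, and let counts decide the comparison only if surfaces are equally intact.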